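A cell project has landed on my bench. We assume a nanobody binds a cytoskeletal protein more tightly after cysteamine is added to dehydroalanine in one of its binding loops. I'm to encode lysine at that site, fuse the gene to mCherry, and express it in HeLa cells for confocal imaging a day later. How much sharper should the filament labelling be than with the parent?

The affinity I'm relying on belongs to something made in a tube, while the images will come from something made by a ribosome. Whenever a property is carried across from one way of making a molecule to another, the unintended effects of the first way get dropped. Sometimes those may be the very effects that mattered.

What would I be dropping? Charge and reach are about the same. But dehydroalanine has lost its stereocenter, so the adduct can contain both D and L forms, and the reactions could also have settled the loop differently. My cells will make only L. I may therefore see no better contrast, and waste weeks blaming the fusion or the cytoplasm.

I can't put a number on it. Lysine can fail to reproduce this kind of gain in an amyloid-inhibiting antibody, even with matching chemical treatment, but that concerns a single site and has no established explanation. For my nanobody it is grounds to check.

I'll promise no improvement until I've measured binding with purified proteins. One dilution series will cover the parent, the adduct, the lysine variant, and that variant after the same reactions. If untreated lysine matches the adduct, I'll build the fusion. If only the adduct binds more tightly, I'll keep making it chemically and propose staining fixed cells with it.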